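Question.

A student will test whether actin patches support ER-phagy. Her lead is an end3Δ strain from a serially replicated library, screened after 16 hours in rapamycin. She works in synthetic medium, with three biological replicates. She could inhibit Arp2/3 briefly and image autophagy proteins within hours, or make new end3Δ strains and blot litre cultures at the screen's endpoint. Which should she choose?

Model answer. One option assumes that a newly damaged cell will be as hardy as a lineage that has long lived with the damage. But multiplication shifts a population towards its fittest members. After a gene editor is delivered with a toxic reagent, for instance, edited cells can dwindle, probably because lightly dosed neighbours divide faster.

In the library, the winners were probably cells with suppressors, so its survival promises too much. New end3Δ strains die extensively over 16 hours in rapamycin. A litre culture cannot help, since death itself distorts reporter cleavage.

She should use the inhibitor. Give 250 µM CK-666 for 90 minutes, confirm that actin-patch function is lost, and add 200 ng/mL rapamycin. Compare Atg11 colocalization with Atg40 at zero and three hours against vehicle. She must keep it short, because Arp2/3 inhibition also kills overnight. As this reports only an early step, she should measure 16-hour degradation in the milder myo5Δ mutant.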